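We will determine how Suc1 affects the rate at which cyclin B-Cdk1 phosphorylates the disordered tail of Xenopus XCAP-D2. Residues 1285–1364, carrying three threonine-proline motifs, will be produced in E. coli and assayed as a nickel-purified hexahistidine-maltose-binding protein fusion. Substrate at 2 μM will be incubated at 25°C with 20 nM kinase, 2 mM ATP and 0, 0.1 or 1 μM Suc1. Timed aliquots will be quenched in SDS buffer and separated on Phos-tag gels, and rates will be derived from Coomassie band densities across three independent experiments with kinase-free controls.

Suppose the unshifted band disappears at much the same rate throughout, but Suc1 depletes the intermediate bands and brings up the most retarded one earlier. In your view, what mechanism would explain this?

I start with what each band reports. Loss of the unshifted band measures the first phosphorylation, while the intermediates reflect the balance between their formation and further phosphorylation. If molecules enter the pathway at the same rate but reach its end sooner, the later steps must have accelerated. A general increase in kinase activity would also have sped up loss of the unshifted band.

I do wonder whether the bands mean what I assume, since Phos-tag mobility depends on phosphate position as well as number. Could Suc1 merely redirect the kinase to a site that causes a larger shift? It would have to make one lightly phosphorylated form migrate behind all the others. With three motifs and a ladder progressing through intermediates over time, multiple phosphorylation is much likelier, although I would need intact mass to call the top band exactly triply phosphorylated.

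My explanation is therefore phosphate-dependent docking. Suc1 is a Cks protein that binds Cdk1 and has a pocket favouring phosphothreonine. The unmodified tail offers that pocket nothing, so the first phosphorylation proceeds at its usual rate. Once a threonine-proline site is phosphorylated, Suc1 tethers the tail to the kinase and raises the local concentration of the remaining sites, especially suitably spaced ones on the C-terminal side. Intermediates are consumed faster and the highly phosphorylated form appears earlier. This could involve several transfers in one encounter or preferential rebinding of primed molecules, which these gels alone would not separate. I would expect a Suc1 phosphate-pocket mutant to lose the effect.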